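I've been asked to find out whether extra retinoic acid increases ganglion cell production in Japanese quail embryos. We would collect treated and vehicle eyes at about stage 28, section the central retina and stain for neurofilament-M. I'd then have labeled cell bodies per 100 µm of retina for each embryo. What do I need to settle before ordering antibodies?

The main thing is what a labeled cell would mean. In central chick retina at embryonic days 5–6, neurofilament-M also transiently labels cells carrying amacrine, horizontal, bipolar or photoreceptor markers. That isn't established in quail, but I'll treat these counts as mixed too. Otherwise, more neurogenesis of any kind could look like a shift toward ganglion cells. Scoring only vitreal cells won't help, since amacrine and horizontal precursors also migrate that way.

I'll try counting Islet1-positive cells that lack Prox1, which excludes horizontal cells. I can start from the chick dilutions, 1:50 and 1:5,000 respectively, on sections matched for stage and retinal position. This count's accuracy is unproven, so in both groups I'll check Islet1 against AP2α, which marks many amacrine cells. Overlap would mean that count is mixed as well.

The first cholinergic amacrine cells would slip through, because in chick they express Islet1 without Prox1 or AP2α. Our stage is late enough to allow for them, so I'll also order a choline acetyltransferase antibody and exclude the cells it labels.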